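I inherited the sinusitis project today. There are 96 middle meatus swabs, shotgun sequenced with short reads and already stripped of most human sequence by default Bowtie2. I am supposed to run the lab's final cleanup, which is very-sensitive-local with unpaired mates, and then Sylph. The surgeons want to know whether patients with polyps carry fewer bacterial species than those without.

Low counts here could reflect our cleanup. Even after a first pass, those settings may cut richness by around two-thirds, either by discarding bacterial reads or by eliminating false calls. An abundance plot or viral simulation would reassure me too easily, since the casualties are rare species.

That figure is thinly tested, so I need my own. I'll build default and sensitive versions against T2T-CHM13, keep complete pairs, and run Sylph identically. For every swab I'll compute 1 − (sensitive species / default species). The surgeons will get the polyp comparison under both filters.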